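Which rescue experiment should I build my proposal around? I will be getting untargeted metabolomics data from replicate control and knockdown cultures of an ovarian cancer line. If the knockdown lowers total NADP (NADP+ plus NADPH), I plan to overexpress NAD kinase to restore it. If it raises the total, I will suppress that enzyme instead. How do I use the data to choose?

Most people would follow the panel's fold change, but its sign can be wrong for NADP despite replicates and controls, sending you to the opposite experiment. Only one cancer cell case supports this, with no established cause, so check your line first.

Grow new cultures, quench quickly, extract cold, and measure NADP+ and NADPH by calibrated, targeted LC-MS. Normalize both assays to cell number. Leftover extracts cannot undo preparation effects.

Base the rescue on the targeted direction, disclosing any disagreement. If the assays conflict and unequal recovery between groups could explain the targeted result, choose neither rescue yet.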